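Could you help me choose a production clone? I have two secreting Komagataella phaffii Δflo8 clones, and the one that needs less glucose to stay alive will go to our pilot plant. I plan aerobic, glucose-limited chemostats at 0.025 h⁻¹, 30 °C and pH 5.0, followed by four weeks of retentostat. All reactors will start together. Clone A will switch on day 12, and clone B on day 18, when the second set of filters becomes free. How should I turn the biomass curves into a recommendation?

A quick ranking from this schedule could reject clone B for its culture history. In protein-secreting K. phaffii Δflo8 under these conditions, 18 days of chemostat instead of 12 nearly doubles maintenance in the following retentostat. Viability and biomass yield drop as well. Both of your holds exceed five volume changes, but that rule concerns replacement of the medium and does not guarantee that the cells have stopped changing.

Here is the plan I would follow.

1. Work backward from the date each filter is free, and inoculate clone B six days later than clone A.
2. Confirm steady state and switch every reactor after about 12 days of chemostat, which is 7.2 volume changes. Moving both clones to day 18 could simply give both high maintenance.
3. Measure biomass and viability throughout the retentostat, and fit maintenance from the accumulation of viable biomass.
4. Analyze any run that switches late separately.

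Make the pilot recommendation from the 12-day runs, judging the difference between clones against the spread among replicates.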